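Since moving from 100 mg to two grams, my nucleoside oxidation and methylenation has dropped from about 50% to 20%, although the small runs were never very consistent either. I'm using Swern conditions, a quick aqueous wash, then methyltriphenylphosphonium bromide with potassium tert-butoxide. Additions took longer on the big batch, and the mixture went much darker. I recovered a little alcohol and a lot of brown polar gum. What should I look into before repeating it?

Most likely your aldehyde is decomposing, since warmth and base promote elimination and nucleobase loss, and longer additions give both more time. Recovering little alcohol suggests the oxidation largely works.

First, repeat it on 200 mg and take a proton NMR before the Wittig. New alkene signals or free nucleobase implicate the Swern or workup. Intact sugar signals with a weak aldehyde peak near 9.5–9.8 ppm suggest hydrate, while clean aldehyde points to the Wittig.

- Excess butoxide would explain darkening during olefination. Use 3 equivalents of vacuum-dried phosphonium salt and 2.7 of fresh base, and stir in THF for 45 minutes. Add the aldehyde to the yellow ylide at −78 °C, warm to 0 °C and quench with ammonium chloride as soon as it is finished.
- The Swern may be overheating. Keep the internal temperature below −60 °C during additions, and use Hünig's base to limit elimination.
- A quick wash can leave water and amine salts that destroy ylide. Wash with cold dilute citric acid, then bicarbonate and brine, dry, coevaporate with toluene below 30 °C and continue immediately.

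If the crude aldehyde remains messy, switch to Dess–Martin periodinane (1.3–1.5 equivalents) in dichloromethane. Confirm the fix on 500 mg before committing another two grams.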